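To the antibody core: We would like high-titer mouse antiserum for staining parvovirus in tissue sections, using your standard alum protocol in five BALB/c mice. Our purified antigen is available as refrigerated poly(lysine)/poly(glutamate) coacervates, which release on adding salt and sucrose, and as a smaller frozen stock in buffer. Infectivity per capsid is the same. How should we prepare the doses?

One of your stocks would bring its storage matrix into the syringe. Dissolving a matrix doesn't remove it, and its components can still stick to the cargo or to surfaces that the cargo needs. In your case, charged polypeptides could hide epitopes or take up room on alum, with no sign of either in an infectivity assay. Treating the stocks as interchangeable could leave you with weak serum.

Please send the frozen stock, dosed by capsid mass, and we will adsorb it to alum. Virus recovered from these coacervates should be expected to raise less IgG, even when unheated and fully infectious. The evidence is narrow and the cause unproven, but we regard the polypeptides as a likely hindrance rather than added adjuvant. If you must use the coacervates, try separating the capsids from the polypeptides before alum is added. That fix is untested, so we would compare test bleeds against free antigen before relying on it.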